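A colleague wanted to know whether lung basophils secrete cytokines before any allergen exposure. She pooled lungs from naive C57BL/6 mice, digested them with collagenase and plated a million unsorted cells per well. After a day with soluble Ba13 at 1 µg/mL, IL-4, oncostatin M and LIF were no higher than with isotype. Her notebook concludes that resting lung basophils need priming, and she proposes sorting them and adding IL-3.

Review: The conclusion is premature, because the plate had no independent positive control. Engaging CD200R3 with Ba13 under these conditions can give flat readings from basophils that are quite capable of secretion. Finding Cd200r3 RNA in them would not rule this out. Stimulation through FcεRIα can release all three cytokines from the same kind of naive, unprimed mixture.

She should postpone the sorting and repeat her preparation with two changes. The more important is to add MAR-1, an antibody against FcεRIα, at 1 µg/mL, with its own isotype and untreated wells. The other is to sample at 3 hours. A full day raises spontaneous release and misses the LIF increase even when activation succeeds.

This pattern has not appeared in every lab, so she should keep a few Ba13 wells to check it. If MAR-1 alone lifts IL-4 over isotype, her original result reflects the reagent, and neither cell scarcity nor ELISA sensitivity explains it. Depletion or purification would then be worthwhile to establish that basophils are the source.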